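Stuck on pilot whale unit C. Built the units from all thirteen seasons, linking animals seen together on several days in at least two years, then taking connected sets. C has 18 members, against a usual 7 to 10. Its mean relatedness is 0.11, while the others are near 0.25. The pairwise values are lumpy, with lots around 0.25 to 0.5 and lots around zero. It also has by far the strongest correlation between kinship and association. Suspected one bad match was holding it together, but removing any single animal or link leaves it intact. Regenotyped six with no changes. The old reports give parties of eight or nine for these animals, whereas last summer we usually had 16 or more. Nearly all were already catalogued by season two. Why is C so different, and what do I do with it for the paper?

C is most likely two matrilineal units that have gradually joined up. Two unrelated families of nine, each averaging 0.25, would give about 0.12 overall. That also explains the lumpy values and doubled parties, while their years apart would inflate the kinship correlation. Your rule never drops a link, so many can build up between families, and no single removal breaks them.

To check, split each season's network by modularity, using sightings alone to avoid circularity. Values above roughly 0.3 suggest real subdivision. Plot association within and between the halves by year, then compare them with genotype clusters and mtDNA haplotypes if available.

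- If association between halves rises to match that within them and stays there, it's a fusion. Keep the two original units for the kinship analysis and record when they merged.
- If it just fluctuates, keep one unit with two labelled subgroups. If they hardly ever meet, treat them as separate units.

No firm cutoff separates these cases. Your links require two years, so contact predates last summer. If sightings are too sparse for annual estimates, compare early and late blocks.

For the paper, check the other units the same way, using simple ratio indices and windows of about three years where seasons are thin. Rerun the kinship test within each period and each half of C, and show the overall result with C pooled, split and omitted. Leave the merging pair out of a repeat of any between-unit test, as it could drive the result. Check whether an old female disappeared around the change, and whether kin still prefer each other in mixed parties. A dated fusion could be a result in its own right.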